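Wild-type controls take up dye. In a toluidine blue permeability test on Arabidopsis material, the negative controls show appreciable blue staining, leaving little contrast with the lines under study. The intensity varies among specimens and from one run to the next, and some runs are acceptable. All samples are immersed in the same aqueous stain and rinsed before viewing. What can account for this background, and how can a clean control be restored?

The likeliest cause is damage to the specimens before staining, through handling or drying. A shared stain can't easily explain differences between specimens within a run, whereas forceps marks, agar pulled from the surface or a few minutes in moving air can. Keep plates closed until the last moment, lift seedlings by the root, and transfer them straight into liquid. Dissect embryos under buffer and move them with a wide-bore pipette.

Next comes variation in the material. Young embryos and very young organs are naturally more permeable, as are glassy, waterlogged seedlings from wet plates. If you're staining embryos, use ones that fill the seed but haven't dried, since wild type only begins excluding dye around mid torpedo, well after its cuticle looks continuous. Staining a wild-type age series will find that window. Match developmental stages, sow sparsely, avoid condensation, and grow controls alongside the test lines. Roots, cut ends and seed coat mucilage stain anyway, so exclude them from scoring.

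The third possibility is that staining is too harsh or rinsing inconsistent, which would explain whole runs going bad. Start with filtered 0.05% toluidine blue for two minutes, followed by three brief water rinses, and photograph immediately. For embryos, try one minute with 0.4% Tween 20 and five rinses. Keep any detergent low and constant, since it increases penetration. A mesh basket lets everything enter and leave the dye together without being touched.

The pattern usually tells these apart. Sharp spots or streaks suggest injury, diffuse colour in the youngest or glassiest specimens points to the material, and an even tint on everything suggests overstaining. Colour that disappears with another rinse was just carryover. To confirm, take one healthy wild-type batch and compare specimens handled as usual with some stained untouched, by flooding the plate if they're seedlings. Try one, two and five minutes, alongside a mutant known to be permeable at that stage, such as bodyguard or lacs2 for seedlings, and choose the time giving the best separation.

If untouched wild type still stains, make fresh dye, halve its concentration and try another seed lot. Should contrast remain poor, chlorophyll leaching in 80% ethanol gives an independent measure for green tissue. Repeat any run with blue controls rather than subtracting the background.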